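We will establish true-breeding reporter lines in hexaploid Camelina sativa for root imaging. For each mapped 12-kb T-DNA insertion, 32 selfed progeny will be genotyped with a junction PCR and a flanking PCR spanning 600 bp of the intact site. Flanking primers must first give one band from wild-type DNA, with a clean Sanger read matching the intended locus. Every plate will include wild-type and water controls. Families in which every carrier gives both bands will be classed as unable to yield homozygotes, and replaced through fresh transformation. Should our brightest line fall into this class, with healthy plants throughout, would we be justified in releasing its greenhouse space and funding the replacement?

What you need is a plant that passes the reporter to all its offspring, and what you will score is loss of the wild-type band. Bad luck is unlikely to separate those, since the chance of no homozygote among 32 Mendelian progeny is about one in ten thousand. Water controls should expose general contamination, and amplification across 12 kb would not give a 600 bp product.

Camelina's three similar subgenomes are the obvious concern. Does the clean Sanger read exclude them? Only if the primers behave the same way when their intended template is missing. In wild-type DNA, a perfect match can outcompete the related copies. In a homozygote, both targets are interrupted by 12 kb, so a slightly mismatched homoeologue could amplify instead and give the same 600 bp band. Every homozygote might then be scored as hemizygous, and neither your wild-type nor your water control tests that situation.

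That result would therefore not justify releasing the space or funding a replacement. Keep the line and sequence the flanking product from at least twelve of the two-band plants themselves, comparing positions that distinguish the subgenomes. About a third of carriers should be homozygous. A homoeologue read marks a probable homozygote, which you can confirm by finding the junction in all of about sixteen unselected selfed offspring.

Only if the products are all on target and homozygotes remain absent would I suspect an abnormal insertion and replace your brightest line.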